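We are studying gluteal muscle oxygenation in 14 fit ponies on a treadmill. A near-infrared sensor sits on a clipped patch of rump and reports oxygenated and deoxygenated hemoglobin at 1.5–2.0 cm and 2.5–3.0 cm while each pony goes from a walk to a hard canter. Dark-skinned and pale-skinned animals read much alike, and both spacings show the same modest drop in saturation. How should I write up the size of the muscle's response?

These readings arise as light scatters through skin, subcutaneous fat and muscle, and the instrument measures how steeply log amplitude declines with distance. Pigment removes about the same fraction at every distance, leaving that slope almost untouched. Fat is different because it fills part of the volume that both spacings sample. It changes less during exercise than muscle does, so a few millimetres can shrink both drops together. Neither your skin color comparison nor your matching spacings excludes this.

1. Measure fat thickness under the sensor in every pony, for example by ultrasound. Include the leanest animals.
2. For each spacing, add the oxygenated and deoxygenated signals, which include myoglobin, to get HbT = HbO + HbR. Saturation is 100 × HbO/HbT.
3. Subtract saturation at the end of the hardest stage from saturation at a walk, keeping final effort comparable between ponies. Standing makes a poorer baseline because starting to move may alter tissue geometry and blood flow.
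4. Work out 100 × (HbT_long − HbT_short)/HbT_short. Muscle is richer in hemoglobin than fat, so a positive result suggests layered tissue even when saturations match.
5. Give most weight to a plot of each pony's drop against its fat thickness. Fit drop = a + b × thickness separately for the two spacings, and give b with its confidence interval. A negative b supports dilution, but check whether the fatter ponies also differ in sex or fitness. With only 14 animals, a flat line would leave the question open.

Write that the choice between these spacings made little difference. If thicker fat goes with smaller drops, call the response probably attenuated and account for thickness when comparing animals. If you cannot measure thickness, say that fat's contribution is unknown.

The evidence for this effect is limited and comes from human thighs, so your own checks matter. Without a muscle-only reference, they cannot tell you the true drop.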